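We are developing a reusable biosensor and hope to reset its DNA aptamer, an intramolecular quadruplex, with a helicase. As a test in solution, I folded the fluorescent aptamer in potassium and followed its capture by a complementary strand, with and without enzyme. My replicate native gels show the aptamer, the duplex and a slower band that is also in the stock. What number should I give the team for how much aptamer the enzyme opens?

Give them the loss of the folded aptamer band. The slower material may be an intermolecular quadruplex, which could produce all your duplex while the sensing fold remains shut.

Express every band, including the slow one, as a fraction of the total DNA signal in its lane. Calling the folded monomer's fraction m, report 1 − m(t)/m(0) and compare it with the enzyme-free value across replicates. If the slow band drains into duplex while m stays level, tell the team that the helicase has not detectably opened the sensing fold.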